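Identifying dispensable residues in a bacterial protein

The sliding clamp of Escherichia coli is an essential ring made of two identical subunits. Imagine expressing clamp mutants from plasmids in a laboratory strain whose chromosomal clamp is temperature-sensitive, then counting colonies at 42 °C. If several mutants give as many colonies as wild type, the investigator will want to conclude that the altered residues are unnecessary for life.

Test each successful mutant as the cell's only clamp before drawing that conclusion. Clamp mutants can complement a temperature-sensitive host yet fail to support life alone. The resident protein hides the defect, apparently by forming mixed rings.

Plasmid shuffling is the first thing to try. Delete the chromosomal gene while a removable plasmid supplies wild-type clamp, introduce the mutant plasmid, and select for loss of the first. Confirm by blot that survivors lack the resident clamp, using a distinguishable version. Compare both hosts at 42 °C alongside wild type, empty vector and a partly defective mutant with normal partner binding. Plate the deletion host at 30 °C as well.

The opposite error is also a risk. Limited evidence from yeast eRF3 shows that weak partner binders can look unduly poor in temperature-sensitive hosts, perhaps through competition or their own heat sensitivity. Outcomes differ among laboratories, so check any such clamp mutants too.

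Classify mutants that survive alone only when cooler as heat-sensitive. Accept a substitution as tolerated at 42 °C only if the mutant supports growth there unaided.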